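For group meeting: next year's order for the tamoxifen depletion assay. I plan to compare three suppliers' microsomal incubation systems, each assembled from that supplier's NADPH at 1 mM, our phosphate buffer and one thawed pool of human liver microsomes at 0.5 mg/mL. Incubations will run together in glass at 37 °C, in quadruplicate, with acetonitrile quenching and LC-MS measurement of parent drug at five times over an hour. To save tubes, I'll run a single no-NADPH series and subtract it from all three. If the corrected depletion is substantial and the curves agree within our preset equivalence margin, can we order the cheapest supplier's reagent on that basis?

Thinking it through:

The shared blank is the part to examine first. A separate control for each supplier would matter if each system brought its own microsomes, buffer or additives. Here, leaving out NADPH leaves the same buffer, microsomal pool and tamoxifen in all three cases, so three control series would simply be replicates of one mixture. Subtracting the same values also cancels out of the absolute differences between suppliers, although the blank's uncertainty still contributes to each corrected depletion.

Next I'd consider whether the loss could be something other than metabolism. Tamoxifen is lipophilic and sticks to surfaces and microsomal membranes, but you are using glass and equal protein concentrations, acetonitrile should recover most of the bound drug, and remaining losses should appear in the blank. It is light sensitive too, but tubes run together share that exposure. An impurity in one NADPH preparation could inhibit the enzymes, but that would separate the curves, which is what you are testing for.

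Could agreement be uninformative? Three nearly flat curves would agree trivially, but you require substantial depletion, and five time points let you compare rates as well as endpoints. At 1 mM, NADPH should be well above what the reductase needs, so small purity differences may be invisible. That limits what you can claim about chemical purity, but your purchase only depends on performance at the concentration you use. Likewise, any cofactor consumption or enzyme decay over the hour is part of the real assay. Following parent drug won't establish identical metabolite profiles, but parent depletion is the measurement you are buying the reagent for.

I see nothing here likely to produce a misleading match. Go ahead with the single no-NADPH series, and if depletion is substantial and the curves meet your preset margin, you can order the cheapest with good confidence.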